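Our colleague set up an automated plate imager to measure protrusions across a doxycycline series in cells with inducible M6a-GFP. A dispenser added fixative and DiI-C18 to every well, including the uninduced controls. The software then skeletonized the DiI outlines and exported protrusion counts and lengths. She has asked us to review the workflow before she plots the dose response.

Uniform dispensing does not ensure uniform detection. DiI can leave thin M6a tubules partly unlabeled, so the software may miss most where induction is strongest and flatten the curve. She should skeletonize GFP, comparing each dose with cells expressing a GFP-tagged, non-tubulating surface membrane protein. Alternatively, red versions of both constructs would allow staining with NBD-C6-sphingomyelin, which labels tips more completely. The fixative may itself destroy or shorten protrusions, so she should image the tag in both lines before and after adding it. If counts or lengths decrease, the plate should be read live.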